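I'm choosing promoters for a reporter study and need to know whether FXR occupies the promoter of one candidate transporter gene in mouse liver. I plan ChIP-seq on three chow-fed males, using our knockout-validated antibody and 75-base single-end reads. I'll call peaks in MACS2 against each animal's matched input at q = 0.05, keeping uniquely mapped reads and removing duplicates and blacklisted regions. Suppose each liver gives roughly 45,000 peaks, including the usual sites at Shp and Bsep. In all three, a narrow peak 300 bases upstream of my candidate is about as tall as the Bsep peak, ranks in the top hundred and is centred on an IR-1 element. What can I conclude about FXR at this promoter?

Among roughly 45,000 peaks, a place in the top hundred puts this one in about the highest quarter of a percent. A threshold of q = 0.05 could admit a couple of thousand false calls, but those should lie mostly near the cutoff. Sampling noise will not plausibly produce a Bsep-sized peak at the same position in three animals.

Systematic artefacts can repeat, though. Active promoters are accessible and can appear in unrelated immunoprecipitations, and input does not fully correct that. I would expect such stickiness to give modest, fairly broad enrichment. Here the signal is narrow, rivals a strong FXR target and is centred on the element that FXR binds with RXR. A reasonable IR-1 match might occur by chance every several kilobases or more, so landing within a few tens of bases of the summit would be roughly a one percent coincidence at most.

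Mapping or amplification errors seem equally unpromising. Unique 75-base reads, duplicate removal, blacklisting and matched inputs address the usual sources, and none would favour an IR-1. Cross-reaction with another nuclear receptor is conceivable, but the knockout validation and the motif both weigh against it. I see no reason to require new knockout animals for this locus.

Could the signal belong to somewhere nearby? Fragments span a few hundred bases, but a strong summit is usually located within tens of bases, comfortably placing this one in the proximal promoter. A distant enhancer could be crosslinked through looping, yet that would hardly centre the signal on a local FXR element.

I would conclude with high confidence that FXR occupies this promoter in the liver of chow-fed male mice, very probably by binding the IR-1 directly. Occupancy does not establish that FXR changes the gene's transcription, which the reporter study can begin to address. I would take the promoter forward without further binding experiments, making sure the cloned fragment includes the whole peak.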